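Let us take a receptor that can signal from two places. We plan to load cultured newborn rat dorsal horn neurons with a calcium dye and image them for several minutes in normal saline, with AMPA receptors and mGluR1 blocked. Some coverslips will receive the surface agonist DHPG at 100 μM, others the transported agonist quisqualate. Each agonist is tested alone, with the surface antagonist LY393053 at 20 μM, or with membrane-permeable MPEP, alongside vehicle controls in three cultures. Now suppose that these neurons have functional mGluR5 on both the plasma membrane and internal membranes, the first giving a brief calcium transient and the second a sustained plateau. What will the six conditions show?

A neuron in this bath meets either agonist at its surface within seconds. DHPG stays outside, whereas quisqualate is carried inward over seconds to minutes. Normal saline sustains uptake, the recording is long enough to capture it, and the blockers remove quisqualate's main alternative routes to a calcium rise.

The supposedly external ligands might also ride glutamate transporters. However, these carriers are selective, and neither DHPG's aromatic ring nor the much bulkier LY393053 suits them. Trace entry would not suffice, since either would have to reach receptor-occupying concentrations inside within minutes, which is unlikely. Agonist could also compete with LY393053 at the surface, but 20 μM should give substantial blockade, leaving at most a small transient.

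DHPG alone should therefore give a brief transient, while DHPG with either LY393053 or MPEP should give little or no response. Quisqualate alone should give an early rise followed by a sustained plateau. With LY393053, the initial surface component should be lost or reduced, but the plateau should persist, perhaps with a slower onset. With MPEP, which reaches both pools, both components should disappear and the trace should resemble vehicle.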